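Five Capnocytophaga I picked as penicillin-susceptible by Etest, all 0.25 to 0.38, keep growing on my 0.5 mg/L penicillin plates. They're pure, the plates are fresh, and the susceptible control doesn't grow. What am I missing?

Most likely the Etests read low. Strips can underestimate penicillin MICs in Capnocytophaga, at least when grown anaerobically, so your five may really be resistant. Thin, slow growth may be the reason, but that is uncertain. Read any repeats at 48 and 72 hours, including any haze or inner colonies, though another susceptible strip won't settle it.

Your plates may also be too close to the MIC. Values of 0.25 to 0.38 are within one doubling dilution of 0.5, which is ordinary variation between methods, and a streak delivers far more cells than a standard test. Your control may simply have a much lower MIC. Another possibility is a beta-lactamase, which is common in Capnocytophaga and can let a heavy inoculum grow despite a modest MIC.

Start with nitrocefin on all five, as it takes under an hour. Treat any positive as penicillin-resistant whatever the strip says, but a negative cannot exclude resistance. Then check by agar dilution. Spot about 100,000 cells and a hundredfold dilution onto 0, 0.25, 0.5, 1 and 2 mg/L plates of Brucella agar with 5% sheep blood, hemin and vitamin K. Include reference strains and read after 48 hours anaerobically, extending only if drug-free growth is poor. Take the MIC from the heavier spots. Growth only in those spots indicates an inoculum effect, both stopping by 1 mg/L suggests a borderline MIC, and both growing at 1 or above suggests the Etest read low.

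If you need these isolates suppressed, use the lowest concentration that stops them, after checking that your resistant strains still grow. If you need truly susceptible ones, choose nitrocefin-negative isolates with agar dilution MICs of 0.06 or below.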